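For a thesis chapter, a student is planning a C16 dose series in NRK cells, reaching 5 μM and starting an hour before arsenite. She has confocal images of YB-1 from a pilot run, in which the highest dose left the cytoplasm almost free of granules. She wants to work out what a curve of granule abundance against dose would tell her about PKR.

The images arise through a chain of events. Arsenite activates HRI, eIF2α becomes phosphorylated, polysomes release mRNA, and that mRNA condenses. From the first step alone, a PKR inhibitor should do little. Since her highest dose can prevent granules without diminishing phosphorylation, a later or parallel step must also be sensitive.

Condensation is a candidate. C16 shares with actinomycin D the ability to move nuclear HuR and TIA-1 into the cytoplasm, where extra binding proteins may hold mRNA in solution. Her curve therefore needs a measure of that movement.

At each dose, with and without arsenite, she should divide mean nuclear HuR intensity by mean cytoplasmic intensity in every cell. A drop from vehicle marks relocation. Because HuR's background changes, she should score granules with endogenous YB-1, multiplying their total area by their mean intensity above the surrounding cytoplasm.

She can then plot that score against the ratio, alongside phospho-eIF2α blots. Joint declines under steady phosphorylation cannot establish a PKR requirement, which needs genetic depletion. HuR remains a correlative indicator, and the lower doses' effects must be measured.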